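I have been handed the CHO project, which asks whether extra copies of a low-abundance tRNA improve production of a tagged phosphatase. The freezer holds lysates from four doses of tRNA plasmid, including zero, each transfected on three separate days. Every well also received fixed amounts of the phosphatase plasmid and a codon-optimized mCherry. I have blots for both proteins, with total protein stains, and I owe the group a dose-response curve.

My biggest decision is the denominator. mCherry is tempting, but its codon list cannot tell me that it ignores this tRNA. In HEK293 cells, extra tRNA-Thr(UGU) raises optimized GFP even though that gene almost lacks the matching codon. If my mCherry doubled, dividing by it would halve the phosphatase's apparent gain.

So I will divide each phosphatase band by its lane's total protein, then divide that value by the same day's zero-dose value. I will repeat the calculation for mCherry and plot it as a second result. The stain says nothing about delivery, so I will average the three days and measure plasmid uptake if I suspect it changes with dose.

I also need a fresh titration with mCherry and no phosphatase, since the phosphatase could itself affect the reporter. An unrelated tRNA, in separate wells, will test specificity.

The evidence for this effect covers one tRNA in one human line, so my hamster cells may behave differently. mCherry can become the normalizer if it proves flat across doses.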